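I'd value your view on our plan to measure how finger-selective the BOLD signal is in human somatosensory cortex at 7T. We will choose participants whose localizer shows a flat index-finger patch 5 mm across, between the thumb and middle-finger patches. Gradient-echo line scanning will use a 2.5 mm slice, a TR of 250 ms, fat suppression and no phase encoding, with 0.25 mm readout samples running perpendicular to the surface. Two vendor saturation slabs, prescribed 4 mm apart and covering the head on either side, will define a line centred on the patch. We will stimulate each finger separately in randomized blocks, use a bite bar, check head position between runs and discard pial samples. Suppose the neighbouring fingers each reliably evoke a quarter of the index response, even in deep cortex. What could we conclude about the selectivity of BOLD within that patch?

Large veins can carry blood from one finger's territory across another's, and gradient-echo BOLD is sensitive to them. Discarding pial samples and finding the response in deep cortex makes that explanation less likely, and any remaining vascular spread is part of the selectivity you want to measure. Head movement could bring a neighbouring patch into the line, but with a bite bar and position checks it is unlikely to do so reliably for both neighbours. Randomized blocks deal with drift and order.

But where does the signal in each sample come from? Without phase encoding, it is the sum across the whole slice at that readout position. Your 0.25 mm resolution applies only to depth, and only the saturation slabs separate the fingers. A 4 mm gap in a 5 mm patch leaves half a millimetre on each side. A slab's edge is gradual, and for a given pulse its width grows with slab thickness. Yours must be many centimetres thick to cover the head, so with ordinary vendor pulses I would expect edges several millimetres wide.

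Those edges would spare some thumb and middle-finger signal while also suppressing the index signal inside the gap. Moving the slabs closer might therefore cost much of your signal for little gain in purity. Suppose the index patch supplies four parts of the signal and each neighbour supplies one. If all three respond equally strongly, and only to their own fingers, each neighbouring finger will appear to evoke a quarter of the index response. Because the cortex is flat, their deep layers fall into the same samples, so this would persist at depth and repeat reliably.

You therefore could not conclude that BOLD within the patch responds to neighbouring fingers. I am confident of that ambiguity, though unsure how much leakage you have. Before the main study, image the line with phase encoding on, keeping the same slabs, TR and flip angle, and use that profile with your localizer to calculate what leakage alone would produce.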